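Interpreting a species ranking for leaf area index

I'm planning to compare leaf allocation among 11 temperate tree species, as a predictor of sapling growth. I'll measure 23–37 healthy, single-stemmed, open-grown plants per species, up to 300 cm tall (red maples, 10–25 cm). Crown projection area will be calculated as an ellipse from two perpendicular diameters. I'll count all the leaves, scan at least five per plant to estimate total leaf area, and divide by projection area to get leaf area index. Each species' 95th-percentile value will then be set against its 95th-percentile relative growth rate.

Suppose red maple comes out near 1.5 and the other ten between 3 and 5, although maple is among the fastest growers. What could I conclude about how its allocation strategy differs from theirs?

Your maples are only 10–25 cm tall, while the other species reach 300 cm. A seedling that small carries little more than one layer of leaves, whereas taller saplings stack layers as their crowns deepen. Size alone could therefore plausibly produce 1.5 versus 3–5, especially as the 95th percentile will tend to pick out the larger plants. Small plants also usually have higher relative growth rates, so the same mismatch could make maple look both sparse and fast.

You would need taller maples, or a comparison of all species at overlapping heights. From this ranking, you could not conclude that maple's allocation strategy differs at all.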